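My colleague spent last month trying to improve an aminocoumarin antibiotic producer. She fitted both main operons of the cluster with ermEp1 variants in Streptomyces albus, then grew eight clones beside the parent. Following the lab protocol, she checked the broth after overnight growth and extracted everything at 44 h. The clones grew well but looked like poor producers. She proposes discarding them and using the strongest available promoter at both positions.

She should keep the clones, because those two samples cannot distinguish weak production from late production. Constitutive ermEp1 variants can move onset from about half a day to a full day, and accumulation can continue for days after the parent peaks. Her schedule would make such a strain look like a failure. The pattern has only narrow support, so she should test it directly.

The repeat needs triplicate cultures of the clones and parent, sampled for product and dry biomass every 12 h, with additional points between 12 and 30 h. It should last at least 96 h and continue while titers rise. Each strain should then be judged at its own best harvest.

Her proposed rebuild also assumes that strength decides yield. Timing and balance between operons matter separately, and maximizing both promoters can reduce total product. She should follow each native and replacement promoter with a reporter in the production medium, subtracting promoterless activity and dividing by dry biomass at every time point. Any rebuild should include a strong promoter paired with one of roughly native strength, along with single replacements as controls.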